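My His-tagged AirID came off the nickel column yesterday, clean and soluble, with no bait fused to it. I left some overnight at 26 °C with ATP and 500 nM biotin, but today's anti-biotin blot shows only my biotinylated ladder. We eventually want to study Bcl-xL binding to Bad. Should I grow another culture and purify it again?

Keep this batch. Unlike BioID or TurboID, free AirID normally leaves that lane blank while fully functional. The evidence is slim, so verify yours directly.

Repeat the incubation with an added unbiotinylated AviTag protein that resolves from AirID, plus a control lacking enzyme. Labelling of that protein above the control demonstrates catalysis. Then test proximity labelling by asking whether AirID–Bcl-xL labels Bad, using free AirID and a non-binder as negative controls. The fusion itself may pick up biotin, but the band that matters is Bad.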